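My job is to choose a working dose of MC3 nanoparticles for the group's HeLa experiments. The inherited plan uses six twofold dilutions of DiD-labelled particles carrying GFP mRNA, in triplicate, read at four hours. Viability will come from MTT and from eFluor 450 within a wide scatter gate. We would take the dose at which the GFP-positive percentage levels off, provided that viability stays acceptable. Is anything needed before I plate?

Both the benefit and the harm here depend on correctly recognising injured cells. If a test misses them, it understates toxicity and also dilutes the responders with cells that cannot respond. I could therefore approve a damaging dose and mistake its plateau for saturated endosomal escape.

These particles can yield a low-forward-scatter population within hours, loaded almost normally but scarcely expressing. eFluor 450 can detect just half of it, against essentially all for propidium iodide with Annexin V, and early MTT can look reassuring. If 40% were damaged and the dye removed 20% of all cells, a quarter of my "live" gate would be damaged.

I'll add an unfixed aliquot at every dose, stained with 5 µg/mL propidium iodide and titrated Annexin V in calcium-containing buffer, and acquired unwashed. I'll trace DiD-positive, GFP-negative cells back to their scatter positions, and call cells live only if they are unstained and in the main population. Then I'll choose the dose from their expression, the damaged fraction and absolute counts together.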